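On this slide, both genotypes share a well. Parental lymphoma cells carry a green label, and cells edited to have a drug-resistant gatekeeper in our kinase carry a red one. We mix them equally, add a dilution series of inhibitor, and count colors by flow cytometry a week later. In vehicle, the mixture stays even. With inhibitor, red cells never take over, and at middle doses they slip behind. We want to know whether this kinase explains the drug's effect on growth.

You may want to say no, since protected cells should win. But an even mixture in vehicle tells you only that the cells are fit. Their kinase might work at half speed while another covers the shortfall. If the drug also blocks that helper, red cells can lose their advantage and even fall behind. Sharing a well does nothing to prevent this.

So assay both enzymes on a separate substrate, at matched amounts and without drug. Then set up the mixtures again, using independent clones. Alongside the original drug, titrate a selective inhibitor of the likely helper, a second target inhibitor that spares both helper and mutant, and an unrelated drug. Use counting beads to get each color's own growth curve, and divide red EC50 by green EC50, building confidence intervals from log ratios across experiments.

If red cells are hypersensitive only to the original drug and the helper inhibitor, suspect compensation. The evidence for such compensation is narrow, so ask whether restoring full activity rescues them. Even then, the drug's target in green cells remains unproven.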